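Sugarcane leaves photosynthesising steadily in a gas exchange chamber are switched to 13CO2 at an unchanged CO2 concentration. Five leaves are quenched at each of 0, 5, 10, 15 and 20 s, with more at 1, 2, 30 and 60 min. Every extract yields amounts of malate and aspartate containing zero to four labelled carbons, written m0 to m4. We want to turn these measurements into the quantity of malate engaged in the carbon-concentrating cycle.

Such data arise when extraction mixes all of a leaf's malate. Suppose a fraction f is photosynthetic and labels in seconds, a fraction s labels over minutes, and the remainder is inert. If u and v are the unlabelled percentages of the first two pools, measured malate m0 is

y = fu + sv + 100(1 − f − s).

Eventually u and v approach zero, giving 100 − y = 100(f + s). Even a perfect plateau therefore sets only an upper bound on f. If s equals f, it doubles the answer.

During the first 20 s, however, v remains near 100, so s cancels:

y ≈ 100(1 − f) + fu.

Aspartate supplies the unknown u. Being almost wholly active and made from the same oxaloacetate, it has an m0 percentage x ≈ u. Hence

y ≈ 100(1 − f) + fx.

This is a line with intercept a = 100(1 − f), so **the active percentage is 100 − a**.

To apply it, verify that aspartate m0 decays in one phase, typically passing below 10–20% within two minutes. Fit y = a + bx to individual 0–20 s samples, examine the residuals for linearity, and obtain the intercept's confidence interval. Total malate T then contains T(100 − a)/100 of active malate. Subtract Ta/100 from the m0 amount and renormalise, with m1–m4 amounts untouched.

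Corrected m0 should approach zero around two minutes, with m1 peaking near 75–90%. As v falls, corrected m0 turns negative and stops describing photosynthesis. Its early resemblance to aspartate merely restates our assumption. Separately, test the labelling by confirming that both acids' absolute m1 slopes over 0–5 s sum to at least net assimilation.

Lagging malate makes f too small, and inactive aspartate makes it too large. The three-pool model is unconfirmed and experience is mixed, so calculate both estimates for your own leaves, where s may be minor.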